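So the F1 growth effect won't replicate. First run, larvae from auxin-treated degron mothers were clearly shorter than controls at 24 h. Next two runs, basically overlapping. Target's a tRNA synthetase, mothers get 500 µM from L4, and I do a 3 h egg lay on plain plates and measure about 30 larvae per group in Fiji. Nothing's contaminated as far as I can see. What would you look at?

I'd first check whether the mothers were depleted equally in all three runs. The first result could also have been a timing or plate effect, so treat it as unconfirmed.

- Auxin exposure may have varied. Compare plate batch, age, light exposure and hours on auxin. Use fresh plates stored cold and dark, pick tightly staged L4s, and treat for a fixed 24 hours.
- Mothers may recover during the lay, since they're off auxin for three hours. Shorten it to one hour, or dissect or bleach embryos straight from the treatment plates.
- Staging could have created the first difference. Mothers that retain eggs lay older embryos, and very young mothers produce smaller progeny. Match maternal age and collect larvae that hatch within one hour.
- Larvae may catch up during L1 as they make their own synthetase, leaving little to see at 24 hours. Measure at hatching and at 3, 6, 12 and 24 hours, and compare growth rates over the first six.

The quickest discriminator is one run with fresh and old plates side by side, measuring the target in early embryos and hatchlings by fluorescence or western. Poor depletion on both calls for checking TIR1 expression and thawing a fresh stock. Include TIR1-only mothers with and without auxin, and measure blind.

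If depletion is weak, check the driver before trying 1 mM. With gld-1p, hatchling levels of some targets may not drop even at high doses, so I'd try sun-1p, which also acts in early embryos. If depletion is strong and hatch-matched larvae grow normally from the start in three runs, I'd accept that there's little or no effect.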